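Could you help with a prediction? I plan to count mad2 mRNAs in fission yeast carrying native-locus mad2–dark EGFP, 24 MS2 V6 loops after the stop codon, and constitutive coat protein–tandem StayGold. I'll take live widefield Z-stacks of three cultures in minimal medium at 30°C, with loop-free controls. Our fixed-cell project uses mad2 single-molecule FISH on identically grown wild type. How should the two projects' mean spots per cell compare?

Let's write the mean count as synthesis rate times lifetime. The mad2 message is scarce, at roughly three copies per cell with a lifetime of tens of minutes, and keeping the native promoter should preserve synthesis.

Could coated loops stabilize it or linger as fragments? To double our count, they would have to survive a whole extra message lifetime. Older, tightly binding arrays can cause that trouble, but V6 has weaker binding and wider spacing so that it is degraded along with the message. An extra minute or two on a twenty-minute lifetime adds only roughly 5–10%.

Could we miss spots instead? Three messages with 24 loops need about 150 coat proteins, while even modest constitutive expression should supply roughly thousands, so we are unlikely to run out. Dozens of StayGold molecules make a bright, stable spot, and three spots in a cell about 10 μm long seldom overlap. Movement during the stack and nuclear background may cost us an occasional one, while the loop-free controls reveal any aggregates.

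We should therefore expect similar means in the two projects, roughly two to four spots per cell, with the live count perhaps slightly lower. We should compare the same compartments and cell-length range in both.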